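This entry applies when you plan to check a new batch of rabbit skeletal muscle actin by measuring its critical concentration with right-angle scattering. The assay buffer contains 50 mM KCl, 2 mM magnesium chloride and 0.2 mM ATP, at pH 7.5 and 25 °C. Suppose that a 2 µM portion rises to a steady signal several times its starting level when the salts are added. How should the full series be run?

Run it in the buffer as written. Some actins need help to show up optically: the haloarchaeal protein Salactin pellets with ATP in 2.9 M KCl yet can give no scattering, and is therefore read in 17.6% PEG 8000. Your actin already gives a strong signal when salt is added, so there is nothing for PEG to remedy, and it could shift the value you want.

1. Clarify the monomer stock by ultracentrifugation in low-salt buffer, then measure its concentration. Aggregates scatter strongly, and any error in the stock concentration passes into the result.
2. Filter the buffers and clean the cuvette. Dust can overwhelm the small signals near the threshold.
3. Prepare about ten concentrations from 0.03 to 3 µM, spaced closely at the low end. Muscle actin under these conditions usually has a critical concentration of a tenth to a few tenths of a micromolar, and you need points on both sides.
4. Make these samples by diluting a polymerized stock into assay buffer. This avoids waiting for slow nucleation in dilute samples.
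5. Include a buffer blank and a low-salt monomer series. They show how much light comes from the solution and from unassembled protein.
6. Hold the samples at 25 °C until repeat readings agree. A series that is still depolymerizing will put the threshold too low.
7. Read at 90°, with one wavelength, slit width and gain throughout. Intensities are comparable only at fixed settings. Pipette gently, as bubbles also scatter.
8. Subtract the blank, fit a line to the rising points, and find where it meets the monomer baseline. Protein above the critical concentration goes into filaments, so this intersection marks the threshold.

Enter that value in the batch record with the buffer and temperature, and keep the same PEG-free conditions for the next batch.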